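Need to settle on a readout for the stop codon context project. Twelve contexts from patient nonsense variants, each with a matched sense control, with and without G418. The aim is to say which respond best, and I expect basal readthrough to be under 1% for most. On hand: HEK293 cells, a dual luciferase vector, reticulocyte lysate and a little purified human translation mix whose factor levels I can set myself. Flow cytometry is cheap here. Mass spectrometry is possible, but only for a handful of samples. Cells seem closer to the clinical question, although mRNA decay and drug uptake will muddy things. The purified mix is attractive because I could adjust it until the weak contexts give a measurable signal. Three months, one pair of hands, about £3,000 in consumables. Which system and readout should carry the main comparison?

Use HEK293 cells with dual luciferase for the main comparison. It is sensitive enough for readthrough well below 1%, where flow often struggles with background. Tuning the purified mix would change the competition between release factors and tRNAs that you are measuring, and could reorder your contexts.

- Clone each stop with about 15 native nucleotides either side between the luciferases. Taking the ratio from one transcript largely cancels mRNA decay, and uptake is shared across contexts. Flanking StopGo elements help prevent inserts from altering enzyme activity.
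- Pilot G418 at 0, 100, 300 and 1,000 µg/mL for 24 hours, then choose a dose that leaves cells healthy. Avoid G418-resistant cells, including 293T, and vectors carrying neo, which inactivates the drug.
- Run all 24 constructs with and without drug in triplicate wells on three or four separate days. Include a known leaky stop and a double-stop background control.
- Divide each ratio by its identically treated sense control. Rank by treated readthrough, reporting fold change second because tiny baselines inflate it.

Allow a month each for cloning, measurement and follow-up, and reserve about half the budget for luciferase reagent. Check the best and worst in reticulocyte lysate, then test the leaders in full-length constructs. Save mass spectrometry for identifying the inserted amino acid, and the purified mix for mechanism.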